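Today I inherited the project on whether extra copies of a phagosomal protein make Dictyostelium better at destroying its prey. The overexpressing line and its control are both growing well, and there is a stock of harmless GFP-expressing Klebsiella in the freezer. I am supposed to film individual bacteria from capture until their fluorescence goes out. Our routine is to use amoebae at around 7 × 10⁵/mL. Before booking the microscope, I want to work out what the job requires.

What would success look like at our routine density? The control would finish in 3–5 minutes, or six to ten frames, and a better line might save only a frame or two. I could easily miss that. I need a slower control, and letting cultures reach 2–5 × 10⁶/mL should give a half-life of roughly a quarter of an hour while leaving feeding intact.

First I will establish that this works here, because the slowing has no established mechanism and rests on a single amoeba and bacterium combination. I will film controls taken at 0.7, 2, 3.5 and 5 × 10⁶/mL. The least crowded culture with a median of 15–20 minutes and normal movement and ingestion sets my target, which I will write down before looking at the other line.

Next I need each line's doubling time, d, so I can seed at target / 2^(t/d) for t hours of growth. I will count again on the day. If the control ends up denser, I could credit the protein with something that crowding did.

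For the movies, I will wash amoebae and bacteria into pH 6 phosphate buffer containing 100 mM sorbitol, settle the bacteria, and add amoebae at one to three. Two hours of stacks every 30 seconds, with five slices at 3 µm steps, should stop me confusing lost focus with lost GFP. I will budget for eight independent days, following about 30 bacteria from each line every day.

Engulfment is time zero for my Kaplan–Meier curves, and bacteria still green at their last sighting get censored. Each day supplies one replicate, 100 × control AUC / test AUC, where AUC is the area under the curve through 75 minutes. Above 100 means faster.

Before believing it, I want to see consistently slow controls, no relationship with harvest counts, and similar phagocytosis and macropinocytosis. Even then, my claim will cover only dense cultures.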